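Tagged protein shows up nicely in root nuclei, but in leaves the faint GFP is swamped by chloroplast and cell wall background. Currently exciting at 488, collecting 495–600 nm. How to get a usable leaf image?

Narrow your collection to about 500 to 530 nm and keep the 488 excitation. That retains the GFP peak while dropping much of the broad background. Add a 650 to 700 nm channel to identify chloroplasts.

Image the lower epidermis of young, unstressed leaves, infiltrated with water or mounted in perfluorodecalin, away from veins and cut edges. Use a 40x water objective, a pinhole near 1 Airy unit and four to eight line averages.

If background persists and you have a pulsed laser, gate out roughly the first 0.5 to 1 ns to remove chlorophyll signal. Otherwise, use spectral unmixing, which also helps with walls.

Image an untagged leaf at identical settings. If the two look alike, check by anti-GFP western, as leaves may simply contain less protein.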